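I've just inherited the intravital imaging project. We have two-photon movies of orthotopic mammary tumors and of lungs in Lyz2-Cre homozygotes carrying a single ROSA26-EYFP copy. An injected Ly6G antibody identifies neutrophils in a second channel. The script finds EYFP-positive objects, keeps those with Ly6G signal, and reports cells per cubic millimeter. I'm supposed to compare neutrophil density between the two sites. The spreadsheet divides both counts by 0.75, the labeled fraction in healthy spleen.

That shared divisor worries me, because labeling depends on location. In a mammary tumor I should be prepared for only one neutrophil in five to glow, along with about half the macrophages, despite homozygous Cre. Lung neutrophils should fare better. If the tumor fraction is 0.2, dividing by 0.75 leaves my density nearly fourfold too low.

Support for that number is narrow and labs disagree, so I need my own. I'll take tumor, lung and blood at the imaging endpoint, gate neutrophils by surface markers, and read EYFP against a Cre-negative tumor-bearing animal. If nearly all alveolar macrophages are positive, the driver and reporter are working. Genomic PCR on sorted bright and dark neutrophils will tell me whether the dark ones failed to recombine or just fluoresce weakly.

For the movies, I'll segment on Ly6G first and score EYFP afterward, since the microscope's detection threshold may differ from the cytometer's. Density will come from all Ly6G-positive cells. Rescaling the yellow ones could still mislead me, as they may occupy different regions from the rest.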